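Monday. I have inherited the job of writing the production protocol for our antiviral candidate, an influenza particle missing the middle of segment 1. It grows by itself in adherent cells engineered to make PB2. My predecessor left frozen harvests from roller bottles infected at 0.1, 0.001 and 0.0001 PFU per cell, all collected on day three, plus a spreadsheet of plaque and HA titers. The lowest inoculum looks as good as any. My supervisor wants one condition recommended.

The natural first move is to sort the spreadsheet by titer and break ties by seed cost. But what would those numbers look like if the therapeutic RNA had mostly disappeared? They could look just the same. These cells cover for segment 1, so nothing obliges a growing particle to keep it.

The sparsest infection worries me most. A particle missing that segment would seldom share its first cell with one that has it, and its offspring would keep expanding. I could be recommending material with less than a tenth of the suppressive effect.

The old harvests won't be enough, since a fixed day catches cultures at different stages of decay. My plan is as follows.

I'll rerun all three conditions, add the missing 0.01, and sample over time so that I can keep each culture's peak-PFU harvest.

From the released particles I'll get three RT-qPCR numbers: the deletion RNA, using a primer that straddles its junction, and segments 5 and 8. My index is the first divided by the mean of the other two. If it sinks while 5 and 8 stay in step, I'll suspect dropout. With assay noise of 40–50%, I need repeats of these and the plaque counts.

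I'll also survey all segments by RT-PCR for unwanted deletions, without mistaking a normal gel for proof that every particle has the RNA.

The deciding experiment will be protection of unmodified MDCK cells against a light challenge, 0.01 PFU per cell. Using 10 could make everything tie. I'll score escaping virus by plaques on unmodified cells, as HA would include defective particles.

Best interference wins, provided RNA and titer together support it. I mustn't simply favor 0.1 for abundant RNA, since potency can fall there too. The protocol will require retesting after seed or scale changes.

I expect 0.01 or 0.001 to come out ahead, but the basis is narrow and dropout is only an inference. Independent preparations will tell me whether my ranking holds.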